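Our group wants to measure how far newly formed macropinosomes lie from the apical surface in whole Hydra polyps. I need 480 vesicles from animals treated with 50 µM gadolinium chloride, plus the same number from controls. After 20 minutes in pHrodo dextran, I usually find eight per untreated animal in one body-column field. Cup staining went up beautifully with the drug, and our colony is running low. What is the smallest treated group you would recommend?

A cup count is a snapshot of unfinished events, so it can rise while the number of completed vesicles stays the same. Anything that prolongs cups makes more of them visible, whether or not they eventually close. With your dose and pulse, intact Hydra show markedly more cups but no detectable gain in dextran-filled macropinosomes.

I therefore recommend 60 treated animals and 60 controls, from 480 divided by eight. Halving the treated group would probably halve your vesicle total, so let the colony recover or collect in batches.

Make the first batches your pilot. Take about ten animals per condition from each of at least three independent preparations, and pulse them side by side with 5 µg/ml pHrodo dextran. Wash, relax in 2% urethane, and image immediately, as urethane damages cells. Compare vesicles per field with animals nested within preparations, and shrink the remaining treated batches only if there is a gain.

This check matters because the evidence is sparse and cannot rule out a modest effect. Should you later want to study the cups themselves, gadolinium will enrich them.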